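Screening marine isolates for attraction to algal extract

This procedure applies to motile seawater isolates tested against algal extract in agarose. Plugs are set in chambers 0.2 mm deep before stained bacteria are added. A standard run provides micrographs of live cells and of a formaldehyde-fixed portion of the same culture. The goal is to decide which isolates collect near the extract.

1. Include live cells with a seawater-only plug as the baseline. Fixed cells may leave an empty border, probably a stagnant layer that only swimmers cross quickly, so dividing by them can make any motile isolate look attracted. Where available, also run a swimming, non-responding mutant with extract to control for metabolism.
2. Image opposite sides of about four plugs at one fixed time between 15 and 30 minutes, because profiles evolve.
3. Measure from the gel surface in bands up to 10 µm wide. Wider bands can hide the border.
4. Divide each profile by its far plateau to remove differences in loading density.
5. Score attraction as the normalized extract profile divided by the swimming baseline, since both populations can reach the gel.
6. Use fixed cells to size the border, taking the distance where they reach half their plateau.
7. Verify the border with a seawater plug, because its cause is unconfirmed and its width may vary. It should appear immediately, exclude cell-sized beads, and admit swimmers.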